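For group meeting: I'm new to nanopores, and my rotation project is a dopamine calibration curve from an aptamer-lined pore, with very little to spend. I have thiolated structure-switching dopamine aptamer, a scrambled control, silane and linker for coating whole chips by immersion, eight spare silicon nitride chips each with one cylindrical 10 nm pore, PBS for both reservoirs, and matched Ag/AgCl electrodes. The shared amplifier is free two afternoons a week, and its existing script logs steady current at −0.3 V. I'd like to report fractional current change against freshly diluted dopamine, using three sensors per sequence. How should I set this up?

We need the aptamer's rearrangement to change the current measurably. PBS screens charge within about a nanometre, but a DNA layer a few nanometres thick fills much of a 10 nm pore, so a response is plausible, though its sign is uncertain. A cylindrical pore need not rectify for that to work, so the existing −0.3 V script should do. Matched electrodes in equal chloride should drift little, and the scrambled pores will show nonspecific effects.

Where does the dopamine go, though? Immersion coats the whole chip, so nearly all the aptamer sits outside the pore. If we guess at 0.1 cm² wetted and 10¹² to 10¹³ strands per cm², we have roughly 0.2 to 2 pmol of binding sites, while 100 µL of 10 nM dopamine supplies only 1 pmol. The chip could drain our low standards, leaving a curve that reflects surface capacity, and the scrambled control would not reveal it. A small gasket opening or weak binding would make this minor, so we can't yet be sure it matters.

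Waiting longer would not replace the missing dopamine, and would let the remainder oxidize in PBS and possibly foul the pore. Replacing the solution helps with both problems, and buffer and dopamine are our cheapest supplies.

So we'll coat three chips per sequence, keep two spare, and run one aptamer and one scrambled sensor each afternoon. After a stable PBS baseline, we'll step upward from 1 nM to 10 µM, diluting each standard just before use. At every concentration, we'll fill both reservoirs to capacity and keep replacing them with fresh standard until another exchange no longer moves the current, leaving any point that never settles out of the fit. We can then plot each sensor's fractional change from its own baseline, with the scrambled curves alongside.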